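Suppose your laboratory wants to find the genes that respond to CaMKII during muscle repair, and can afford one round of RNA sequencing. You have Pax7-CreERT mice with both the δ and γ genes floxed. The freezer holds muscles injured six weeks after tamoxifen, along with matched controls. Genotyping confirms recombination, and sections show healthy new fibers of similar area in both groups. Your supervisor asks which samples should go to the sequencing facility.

Think about where that tissue came from. Tamoxifen removed the genes from satellite cells that were not dividing. Whatever kinase they contained stayed behind, and CaMKII can still be there three months later. The surrounding fibers never lost their genes at all. So the frozen mutants may have started healing with plenty of kinase, and sequencing them could miss the very targets you want. Would waiting longer solve it? You couldn't count on that. What should clear the protein is proliferation, so we let the muscle regenerate once before the repair we study.

Here is the calendar, and it is identical for mutants and Cre-only controls. Begin at four weeks of age with tamoxifen on six successive days, and continue weekly to week 8. Now give cardiotoxin. Over the next eight weeks, the cells multiply, dilute their inheritance, and supply knockout nuclei to new fibers.

Week 16 is the checkpoint that matters most. Take a separate cohort, grow myoblasts from the regenerated muscle, and run a western beside controls. If you still see CaMKII, find out whether you have fibroblasts or unrecombined cells before going further. Differentiate some of the culture as well, and count nuclei in each myotube, looking for a shortage of large ones. Save baseline tissue for fiber size, Pax7 counts, and RNA, because differences may carry over from the first repair.

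When the protein is gone, injure the same muscle in the remaining animals, about six to eight per group. Harvest after 14 days, measure fiber area over whole sections, and expect a modest drop, a little over a tenth. Those are the muscles you sequence.

Keep two cautions in mind. Your gene list will reflect deletion in fibers as well as stem cells. Also, the evidence for persistence is early, and the advantage over one injury is reasoned rather than directly tested. You can check the premise yourselves by blotting freshly isolated satellite cells six weeks after tamoxifen.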